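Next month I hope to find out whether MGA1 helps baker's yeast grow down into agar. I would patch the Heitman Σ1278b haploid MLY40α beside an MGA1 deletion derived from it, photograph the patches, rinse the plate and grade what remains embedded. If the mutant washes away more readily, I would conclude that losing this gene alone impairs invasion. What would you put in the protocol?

Sequence RIM15 across position 1216 in both strains before you wash any plates. MLY40α carries a T there in place of G, creating a premature stop, so its knockouts effectively lack two genes. In this lineage's haploids, RIM15 loss makes the normally marginal effect of MGA1 deletion on colony wrinkling obvious. That has not been established for invasion, but if it carries over, your matched comparison would blame MGA1 for a joint defect.

Two G reads let you proceed as planned. If either strain reads T, do the following.

1. Start from MLY41a, the lineage's MATa parent, and verify its intact RIM15.
2. Make an MGA1 deletion, a RIM15 deletion and the double deletion. With MLY41a, these give four haploids of one mating type.
3. Patch all four on the same plates, incubate them for your usual time and rinse them identically.
4. Compare the invasion lost through MGA1 deletion with and without RIM15.

If the losses match, keep the single-gene conclusion. If intact RIM15 lessens the defect, report the interaction and assign MGA1 only the effect that remains.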